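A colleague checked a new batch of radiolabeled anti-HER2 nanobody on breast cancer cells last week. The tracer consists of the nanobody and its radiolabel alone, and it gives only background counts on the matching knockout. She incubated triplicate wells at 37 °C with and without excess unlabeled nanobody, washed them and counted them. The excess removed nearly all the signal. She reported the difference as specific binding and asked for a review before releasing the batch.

A quick subtraction would overstate specificity if the blocker also displaced tracer held somewhere other than the receptor. That can happen when a nanobody carries a cell-penetrating peptide such as penetratin, even with a peptide-free blocker. One then measures the drop on receptor-negative cells and discounts it.

Her tracer carries no such peptide and leaves the knockout at background, so there is no appreciable off-receptor binding to displace. Total minus blocked binding is the right calculation. Her result stands, with the errors of both means propagated.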